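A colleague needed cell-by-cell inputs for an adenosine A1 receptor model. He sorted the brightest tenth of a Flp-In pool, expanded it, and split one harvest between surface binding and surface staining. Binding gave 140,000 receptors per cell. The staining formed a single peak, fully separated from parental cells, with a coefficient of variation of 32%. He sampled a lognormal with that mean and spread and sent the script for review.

Placing one narrow curve around a binding average is standard practice, and its weakness is that the average can conceal receptor-negative cells among very high expressers. That matters when uniformity is inferred from the insertion site, selection or sorting alone, in which case broad mixtures also need modelling.

Here, however, he measured the expanded cells directly, using the harvest that supplied the binding value. They were all positive and tightly distributed. His lognormal therefore describes the population he has, and extra mixture scenarios are unnecessary. The script can go ahead as written.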